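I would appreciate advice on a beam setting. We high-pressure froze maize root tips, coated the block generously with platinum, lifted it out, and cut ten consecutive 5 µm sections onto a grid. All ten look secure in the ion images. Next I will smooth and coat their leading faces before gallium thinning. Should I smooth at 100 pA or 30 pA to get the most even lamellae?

Your platinum went on before sectioning, which means the newly cut tops have none. Neither current will adequately suppress curtains, probably because a beam entering unprotected tissue carves its unevenness into the face. Lay about 20 seconds of organometallic platinum on the tops first. You can then polish through it at 1 nA, with the grid perpendicular to the beam, before coating the faces for about 60 seconds at the milling angle. Outcomes differ among laboratories, so examine your first lamella by cryo-TEM for continuous platinum and even thickness.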